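Can a failing system give a perfect response? In worms, mutants that release very little neurotransmitter can still produce normal peaks of muscle calcium when their neurons are stimulated with light, probably because the muscle grows more excitable. Their weakness appears during sustained stimulation, when the signal fades early.

Prostate cancer cells offer another example. Under an androgen receptor blocker, knocking down that receptor delays the assembly of stress granules, which are clusters of RNA and protein. Harsh chemical stress conceals the delay, probably by overriding the receptor's contribution. The mechanisms differ, but both outputs can look full while something upstream falls short.

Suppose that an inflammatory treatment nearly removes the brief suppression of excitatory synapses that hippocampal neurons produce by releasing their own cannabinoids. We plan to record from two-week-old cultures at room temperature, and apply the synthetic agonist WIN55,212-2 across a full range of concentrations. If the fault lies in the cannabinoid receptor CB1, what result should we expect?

Here too, a vigorous push is being used to look for a partial failure, and it may draw a full response from whatever remains. WIN corresponds to the harsh stress, and synaptic inhibition to the calcium peak. The curves could well overlap, tempting us to blame cannabinoid production.

WIN is a high-efficacy agonist and probably needs only a small share of the receptors. Less predictably, even its half-maximal concentration can stay the same when CB1 is too impaired to support much natural signaling. Merely using less, as one would with chemical stress, may therefore fail. Not every laboratory sees this, so it needs testing in each preparation.

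Before declaring CB1 sound, apply the natural messenger 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating once every ten seconds. An impaired receptor should need more 2-AG and give a smaller maximum with THC.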